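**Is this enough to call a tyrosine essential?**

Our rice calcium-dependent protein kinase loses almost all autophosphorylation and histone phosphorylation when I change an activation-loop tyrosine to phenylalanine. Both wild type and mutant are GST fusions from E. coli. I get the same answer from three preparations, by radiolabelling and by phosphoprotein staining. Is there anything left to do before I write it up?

**Best answer:** Yes, try MBP and, ideally, tag-free protein. Your repeats establish how the GST construct behaves, but the same mutant could be active with MBP. Healthy GST wild type doesn't exclude that, although how common it is remains unclear.

Make wild type, mutant and kinase-dead protein with both tags together, then cleave and repurify some. Assay equal molar amounts within the linear range, calculating (mutant − dead)/(wild type − dead) for each format. Near-zero values everywhere support a requirement in vitro. If the verdict changes between formats, report that it depends on the construct.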